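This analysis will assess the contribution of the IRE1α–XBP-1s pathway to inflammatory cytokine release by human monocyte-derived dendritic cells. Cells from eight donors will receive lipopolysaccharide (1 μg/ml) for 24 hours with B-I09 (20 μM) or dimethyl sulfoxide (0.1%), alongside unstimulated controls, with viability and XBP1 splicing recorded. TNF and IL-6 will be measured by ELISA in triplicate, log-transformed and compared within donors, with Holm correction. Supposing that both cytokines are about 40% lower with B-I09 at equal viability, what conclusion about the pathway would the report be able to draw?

Let's go through what touches these cells. The DMSO is at 0.1% and matched between arms, and both arms share the plastic, medium and LPS, so none of those should create a within-donor difference. Little compound will reach the ELISA after dilution, and it has no obvious reason to disturb two sandwich assays. Equal viability removes cell loss, which leaves us with what B-I09 does inside the cell.

We might worry that it also blocks IRE1α kinase signalling through TRAF2 to JNK, since JNK supports cytokine production. But B-I09 unmasks an aldehyde that binds a lysine in the ribonuclease site, and this class of inhibitor leaves kinase activity largely intact. LPS also activates JNK directly through TLR4 and TAK1. To explain a 40% fall, the drug would have to substantially inhibit an activity it doesn't target, and that activity would have to supply much of the JNK signal. That is unlikely.

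We should also remember that the same ribonuclease cleaves other RNAs, so inhibiting it blocks regulated IRE1-dependent decay along with XBP1 splicing. For that to explain our result, the spared RNAs would have to suppress both cytokines appreciably. This is possible, but XBP-1s is already known to support TLR-driven TNF and IL-6 production, making it the simpler explanation. An unrelated target at 20 μM is never wholly excluded with one compound, though nothing here points to one.

So, provided splicing falls with B-I09 and the corrected comparisons hold, we can report that pharmacological inhibition of IRE1α ribonuclease reduces LPS-induced TNF and IL-6 release by about 40% without loss of viability, supporting a contribution of the IRE1α–XBP-1s pathway. We shouldn't treat 40% as the pathway's exact share, since inhibition may be incomplete. XBP1 knockdown would be needed to assign the effect specifically to XBP-1s, but the pathway-level conclusion stands as planned.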